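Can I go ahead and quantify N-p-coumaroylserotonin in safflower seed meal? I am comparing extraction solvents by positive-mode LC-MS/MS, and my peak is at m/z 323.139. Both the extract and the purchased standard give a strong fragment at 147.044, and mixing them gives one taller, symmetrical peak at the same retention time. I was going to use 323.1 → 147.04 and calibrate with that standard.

Yes, go ahead. This assignment goes wrong when formula, serotonin levels and general spectral resemblance conceal an isomer with an oxygen on the other half of the amide. That can happen in beer from Fusarium culmorum-infected malt, where the feature yields cinnamoyl at 131.050 and the amine carries the extra oxygen.

Your extract itself yields coumaroyl at 147.044, leaving 176.095 for serotonin, and it coelutes with the authentic compound. That settles the concern. Optimize your proposed transition on the standard, prepare the curve with your usual matrix-effect checks, and compare your solvents.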